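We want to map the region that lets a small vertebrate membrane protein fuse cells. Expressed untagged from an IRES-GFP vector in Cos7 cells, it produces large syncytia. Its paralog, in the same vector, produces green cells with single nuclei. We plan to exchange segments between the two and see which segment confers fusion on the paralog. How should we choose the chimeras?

Work backward from what a swap would mean. A segment can be said to confer fusion only if the recipient lacked it, so the whole map rests on the paralog's negative result.

Visible fusion requires activity and protein supply that together exceed a threshold. An unfused monolayer thus fits either an inactive protein or a weak one in short supply. GFP cannot distinguish these, because it is translated separately. A downstream IRES-GFP can hide weak fusogens, possibly by reducing supply, although the evidence is qualitative and the cause unsettled.

It follows that the parents need testing before you choose junctions. Clone both untagged, each alone on its transcript, in one backbone. Transfect them alongside empty vector and a known fusogen, with GFP in parallel wells. Stain nuclei and F-actin at matched times, such as 18 and 48 hours.

If the paralog now fuses, your swaps will map differences in strength, so measure syncytium frequency and size. If it remains negative, investigate expression and surface delivery. Either way, build the chimeras without tags or the cassette.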